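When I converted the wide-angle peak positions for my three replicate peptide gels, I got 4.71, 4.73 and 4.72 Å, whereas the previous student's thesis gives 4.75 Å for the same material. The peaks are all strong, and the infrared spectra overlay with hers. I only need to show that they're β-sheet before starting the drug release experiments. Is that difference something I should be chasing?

No, I wouldn't chase it. Your spacings and hers are all typical of hydrogen-bonded β-strands, and strong peaks together with matching infrared spectra are enough to call the gels β-sheet.

The difference is only 0.03 Å, or about 0.6%. A small change in calibration, sample position or peak fitting can easily account for that. At a detector distance of 100 mm, for example, it takes less than a millimetre of sample displacement. Your replicates agree more closely because they presumably share one setup.

Report a reflection at 4.72 Å, consistent with β-sheet structure, alongside the amide I band position, and go ahead with the release experiments. Keep a drug-loaded gel aside for a quick infrared check, since loading can affect assembly.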